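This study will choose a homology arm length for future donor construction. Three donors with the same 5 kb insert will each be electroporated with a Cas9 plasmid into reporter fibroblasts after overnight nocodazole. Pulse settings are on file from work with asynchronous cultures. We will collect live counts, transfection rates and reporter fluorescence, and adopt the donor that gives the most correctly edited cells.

Donors will be ranked only after pulse tolerance has been established in arrested cells. The filed settings could kill most such cells, leaving too few edits to distinguish the designs.

Following 15 hours in 0.7 µg/ml nocodazole, we will apply 75%, 85% and 100% of the filed voltage. For a 300 V program, we expect the optimum near 250 V. Next-day viability will equal live pulsed cells divided by live unpulsed cells that were seeded and treated identically. The voltage maximizing live transfected cells will be fixed for all donors.

Because pretreatment offers little extra knock-in, we will also pilot untreated cells at the filed voltage with 70 µg/ml nocodazole in the cuvette, followed by drug-free plating. The anticipated gain, roughly fourfold in apparent knock-in, derives from a single reporter system, and findings differ among laboratories. We will therefore require an advantage over matched DMSO before adopting it.

Using the more productive route, we will rank donors at about day ten by edited cells per input cell, verifying both junctions through PCR and sequencing.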